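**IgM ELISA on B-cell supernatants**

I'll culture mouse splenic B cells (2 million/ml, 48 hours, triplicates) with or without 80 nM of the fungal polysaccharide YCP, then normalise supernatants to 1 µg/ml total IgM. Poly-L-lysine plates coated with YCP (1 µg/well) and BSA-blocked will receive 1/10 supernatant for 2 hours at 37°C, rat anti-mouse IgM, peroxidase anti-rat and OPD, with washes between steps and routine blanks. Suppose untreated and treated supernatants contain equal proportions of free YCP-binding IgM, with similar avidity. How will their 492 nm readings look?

After normalisation and dilution, both sets of wells receive 100 ng/ml total IgM, of which only a fraction binds YCP. A prozone effect would need excess antibody to interfere with detection, but this is a modest concentration and you wash away unbound IgM before adding the detecting antibodies. Even a saturated coating would give a plateau. Both groups also have the same IgM input, so there is no reason for the untreated wells to be selectively suppressed.

The difference that doesn't automatically cancel is the YCP carried over in treated supernatant, at up to 8 nM in the well and less after normalisation. Soluble antigen can occupy antibody and hide it from the plate. However, you have specified equal proportions of free YCP-binding IgM, which has already remained unbound at a higher YCP concentration, so dilution should not mask more of it. Dilution could release some previously bound IgM and raise the treated reading, but that requires a sizeable pool of complexes that dissociate readily, and multivalent IgM tends to release polysaccharide slowly.

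Some IgM may also stick to poly-L-lysine or BSA, but matching total IgM should make that background similar in both groups.

On your assumptions, expect approximately equal readings at 492 nm, possibly both fairly low. Any overall increase in IgM secretion caused by YCP has been removed by normalisation. If you later want to infer total YCP-specific antibody production, including bound antibody, spike untreated supernatant with matching YCP to measure the masking.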